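When does a fair test give an unfair answer? In virus-free cell fusion assays, a peptide can replace a receptor's missing end. Under the intact receptor's schedule, this repair looks feeble, probably because the shortened receptor engages slowly. A long preincubation with peptide, just too cool for fusion, reveals much more activity. In general, conditions tailored to one candidate can understate another.

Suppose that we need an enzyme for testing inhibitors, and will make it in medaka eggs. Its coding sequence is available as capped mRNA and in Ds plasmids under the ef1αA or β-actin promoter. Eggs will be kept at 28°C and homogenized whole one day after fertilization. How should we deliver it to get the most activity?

The constructs correspond to the receptors, and customary cytoplasmic injection to the borrowed schedule. That custom exists because material passes poorly from yolk to embryo, but a whole-egg lysate also collects protein made outside the embryo. Comparing constructs only in cytoplasm could conceal the best.

The analogy cannot name the winner, which is a fact about medaka. All three roughly tie in cytoplasm, and only ef1αA gains substantially in yolk, reaching about 3.5 times the activity. Mix that plasmid at 10 ng/µL with 100 ng/µL Ac transposase mRNA, and deliver 2–4 nL into the yolk of one-cell eggs. Inject a quarter more eggs to cover losses. Since the figure comes from luciferase, confirm the gain for this enzyme against a cytoplasmic batch.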